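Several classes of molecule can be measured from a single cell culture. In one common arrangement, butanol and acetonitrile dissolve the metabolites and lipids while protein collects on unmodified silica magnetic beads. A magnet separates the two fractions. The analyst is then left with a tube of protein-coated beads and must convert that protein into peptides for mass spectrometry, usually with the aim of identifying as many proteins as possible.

Digest the beads with heat-stable rapid trypsin at 60 °C for 40–60 minutes, even when the schedule leaves a night free. The customary overnight incubation with standard trypsin at room temperature forfeits roughly one identification in every four or five. Aggregates may remain inaccessible without heat or denaturant, although this explanation has not been established.

The loss is easily overlooked because the overnight digest tends to have fewer missed cleavages. That statistic concerns only the peptides recovered. Protein that never leaves the beads cannot worsen it, so it may favor the least productive method.

The full procedure has five stages.

1. Cells are extracted with 420 µL of cold n-butanol:acetonitrile (3:1), and 80 µL of aqueous beads is added at a bead:protein ratio of 10:1. Both 400 nm and 700 nm beads suit proteomics.
2. After five minutes of cold sonication and five on ice, the extract is removed on a magnet.
3. Beads bearing 100 µg of protein are resuspended in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
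4. Rapid trypsin is added, and the tube is shaken at 1,000 rpm and 60 °C. An enzyme:protein ratio of 1:10 for 40 minutes favors depth, while 1:25 for 60 minutes does nearly as well with 60% less enzyme. Ordinary trypsin should not be assumed to tolerate this heat.
5. The supernatant is collected, mixed with 50 µL of 2.5% trifluoroacetic acid and desalted.

The recommendation rests on limited evidence and applies to the enzyme, dose, buffer and temperature together. It does not imply that long incubation is itself harmful. New cell types, other bead surfaces and overnight digestion at 37 °C call for a direct check, using about four replicates per condition at equal input and ranking them by identifications, sequence coverage and quantitative reproducibility.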